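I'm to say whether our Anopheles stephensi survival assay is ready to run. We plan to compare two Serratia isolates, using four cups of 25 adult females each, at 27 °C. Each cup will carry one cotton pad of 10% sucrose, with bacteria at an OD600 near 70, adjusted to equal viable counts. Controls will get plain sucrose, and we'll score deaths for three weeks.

Unequal doses would be the usual objection, but matching viable counts takes care of what we offer. What bothers me is that the test material doubles as the animals' whole diet. Having calories doesn't mean having everything, and a hidden lack gets blamed on the thing being tested. Mouse muscle stretched in a simple glucose buffer can fail to raise protein synthesis, yet does so in complete medium, possibly because the buffer lacks some nutrient.

My pad is that buffer, and what it lacks is clean water. The controls won't reveal this, since their sucrose is a clean drink. Both isolates could look too harmful. In Aedes, for unsettled reasons, withholding water costs far more days with an attenuated strain than with the wild type, shrinking the gap. For Anopheles that's only a suspicion, but I can test it.

So it isn't ready. I'll add a separate sterile water pad to every cup, changed daily, and keep a matched set without water for each isolate and the control. I'll plate six guts per group at 24 to 48 hours in case water lowers intake, then compare how much median survival each treatment gains from water.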